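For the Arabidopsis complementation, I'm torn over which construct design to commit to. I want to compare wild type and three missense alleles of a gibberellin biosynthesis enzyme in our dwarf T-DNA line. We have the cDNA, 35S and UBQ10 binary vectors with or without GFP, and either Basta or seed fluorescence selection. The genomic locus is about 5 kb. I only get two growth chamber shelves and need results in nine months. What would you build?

I'd build the untagged genomic locus under its own promoter, with seed fluorescence selection. Strong promoters can let a weak enzyme rescue fully, hiding the differences you want. Include about 2 kb upstream and 0.5 to 1 kb downstream, replace the vector's promoter cassette, and derive the three alleles from that clone. Dip UBQ10-driven wild-type cDNA as a positive control, plus empty vector.

Start the plants while you clone. If the dwarf flowers or sets seed poorly, spray with 50 to 100 µM GA3 once or twice weekly. Severe mutants also need GA to germinate, so treat all seed equally and rinse well, or you will select against weak alleles.

Allow two months for cloning and growing plants, then six weeks from dipping to T1 seed. Fluorescence lets you plant only transformants, saving shelf space. Score rosette diameter, flowering time and height in about 20 independent T1s per construct, giving a first answer by month six. Confirm by month nine in three T2 lines per construct that segregate 3:1, with nonfluorescent siblings as controls and RT-qPCR to compare expression. You don't need homozygous T3s.

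If genomic cloning isn't working after a month, put all four cDNAs under UBQ10, accepting that mild defects may be masked.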